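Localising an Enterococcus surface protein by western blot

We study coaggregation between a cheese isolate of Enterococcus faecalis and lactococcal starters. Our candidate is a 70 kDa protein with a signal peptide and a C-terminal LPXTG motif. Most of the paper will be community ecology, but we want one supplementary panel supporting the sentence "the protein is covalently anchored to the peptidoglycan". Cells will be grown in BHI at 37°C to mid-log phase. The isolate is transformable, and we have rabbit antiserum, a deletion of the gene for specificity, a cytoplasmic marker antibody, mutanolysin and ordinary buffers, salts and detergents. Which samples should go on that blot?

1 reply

The usual panel would show medium, mutanolysin wall extract and protoplasts, so consider what would put a band in that wall lane. It could be antiserum cross-reacting with another surface protein, but your deletion settles that. It could be leakage from broken cells, which the cytoplasmic marker would reveal. A real band might also be missed because E. faecalis walls resist lysozyme, but mutanolysin generally digests them well, and you don't need quantitative recovery.

The harder issue is the word "covalently". Digesting the wall frees proteins bonded to it, but also those adsorbed to it or trapped behind it. All give the same band, even with perfect controls. The LPXTG motif makes sortase anchoring likely, but that is the prediction you are testing. You need to strip away noncovalently held protein before digestion, and boiling SDS does this while leaving the peptidoglycan insoluble.

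So break the cells, pellet the walls, boil them in 4% SDS, and repeat the extraction twice. Wash thoroughly with water, since leftover detergent can inactivate mutanolysin. Split the walls equally, incubate one half with enzyme and the other in buffer alone, then heat both in sample buffer, spin and load the supernatants. The earlier boiling should also have disabled the autolysins that could otherwise release protein in the mock digest.

I would run six lanes at matched cell equivalents: the first SDS extract, the last SDS extract, mock-digested walls and digested walls from the wild type, plus the first extract and digested walls from the deletion. Your cytoplasmic marker should appear only in the first extracts. Some target there is fine, since precursor awaiting anchoring is extractable.

Look for signal that is absent from the last extract, mock digest and deletion but appears after digestion, possibly as a ladder or smear because wall fragments remain attached. With that pattern and the motif, I would be confident enough to write your sentence on the strength of this one blot.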